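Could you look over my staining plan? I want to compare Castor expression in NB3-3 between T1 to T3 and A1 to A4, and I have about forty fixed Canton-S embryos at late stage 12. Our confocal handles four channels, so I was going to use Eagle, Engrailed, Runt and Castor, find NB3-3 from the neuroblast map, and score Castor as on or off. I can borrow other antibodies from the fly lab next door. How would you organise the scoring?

Borrow anti-Msh, also known as anti-Drop, and give it the Runt channel. Your thoracic hemisegments should hold five Eagle-positive neuroblasts where the abdominal ones hold four. The extra cell, currently called NB3-4, sits at the map position of NB3-3, and your present identity markers cannot tell them apart. You could report a regional difference in Castor that is really a difference between lineages.

Stain for Eagle, Engrailed, Msh and Castor, then hide Castor while you work through these steps.

1. Confirm that each embryo is at stage 12 and has finished delamination. Older ones lose thoracic NB7-3 and NB6-4, which changes the counts.
2. Find those two cells at the back of the hemisegment by their Engrailed signal and put them aside. Say whether your totals include abdominal NB6-4, which is a glioblast. Mine do.
3. Look for three other Eagle-positive neuroblasts in the thorax and two in the abdomen.
4. Take the one lacking Msh as NB3-3. In the thorax, expect it one place lateral to where the map sends you.
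5. Account for the Msh-positive cells. NB2-4 is anterolateral to NB3-3, and thoracic NB3-4 is immediately medial to it.
6. Check that A1 to A4 in the same embryo lack that medial double-positive neuroblast.
7. If a thoracic hemisegment gives only four cells, search adjacent slices for a faint or fused nucleus. A complete thorax should give thirty.

Now reveal Castor and score it. Reserve some embryos for confirmatory panels that keep Eagle and Msh. Deadpan will help exclude progeny, Ems should label your chosen NB3-3, and Eyeless should label its medial neighbour instead.

The fifth cell has not been widely confirmed, so tally how often you can actually see it. Describe it by its markers in your paper too, because NB3-4 means different things on different maps.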